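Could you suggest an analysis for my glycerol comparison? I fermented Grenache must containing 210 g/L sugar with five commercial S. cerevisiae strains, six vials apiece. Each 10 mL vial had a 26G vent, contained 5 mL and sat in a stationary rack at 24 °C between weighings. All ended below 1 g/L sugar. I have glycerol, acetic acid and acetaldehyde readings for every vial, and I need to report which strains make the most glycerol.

Go ahead with a one-way ANOVA, inspect the residuals, and report Tukey comparisons with confidence intervals.

I would hesitate if the rack had been shaking. That makes replicates noisier and alters metabolism, typically giving less acetic acid with 5 mL, but acetic acid and acetaldehyde far exceeding wine values with 3 mL, all behind mean CO2 curves like those of bigger shaken cultures. Your stationary 5 mL fills avoid this and are the most reproducible format tested, so no rerun is needed. Not every lab finds the same, so confirm your own precision from the within-strain standard deviations.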